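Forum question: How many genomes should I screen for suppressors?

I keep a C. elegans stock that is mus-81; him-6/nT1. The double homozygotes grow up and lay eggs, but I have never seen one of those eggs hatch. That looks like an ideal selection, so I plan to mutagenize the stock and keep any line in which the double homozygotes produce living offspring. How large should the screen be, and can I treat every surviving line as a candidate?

Best answer: Check your zero before sizing the screen. A parent's balancer can affect results from homozygotes that no longer carry it. This genotype gives no viable progeny when derived from nT1, but roughly 15–20% from hT2, so survivors may need no suppressor at all. Build mus-81/hT2; him-6 with GFP-marked hT2, pick non-green L4s from green mothers, and measure hatching. Also try propagating them unbalanced, genotyping the survivors. The cause is unknown and direct comparisons are few, so confirm this yourself. If the line grows, redesign the screen to detect improvement over that baseline.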